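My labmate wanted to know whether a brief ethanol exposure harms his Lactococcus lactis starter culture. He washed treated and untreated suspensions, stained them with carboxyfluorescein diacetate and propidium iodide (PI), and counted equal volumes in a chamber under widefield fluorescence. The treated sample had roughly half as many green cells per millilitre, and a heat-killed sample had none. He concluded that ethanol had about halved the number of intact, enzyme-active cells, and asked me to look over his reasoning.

His reading is reasonable, and the ordinary count can stand.

Green dots deserve suspicion when the green dye is SYTO 9. That dye can remain at the edge of a damaged cell that has apparently lost the nucleic acids PI would bind. The resulting ring looks like a live cell in widefield images, making the green fraction only an upper limit on survival. Laboratories differ on this effect, so anyone using SYTO 9 should check their own green cells at higher resolution.

Here, however, the stain is carboxyfluorescein diacetate. It becomes fluorescent when esterases cleave it, and the product accumulates in cells whose membranes retain it. An emptied, leaky cell does not hold that signal, and there is no SYTO 9 to outline it. A search for hollow rings is unnecessary.

He should divide green cells per millilitre after treatment by the untreated value, repeat with independent cultures, and report the ratio with its uncertainty. His wording suits the assay. If he later wants to claim that these cells can multiply, he should add plate counts.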